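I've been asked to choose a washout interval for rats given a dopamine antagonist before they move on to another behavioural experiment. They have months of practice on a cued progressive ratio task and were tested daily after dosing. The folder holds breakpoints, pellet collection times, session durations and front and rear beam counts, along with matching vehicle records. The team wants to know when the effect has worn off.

The obvious choice is the first day on which breakpoint and collection time look normal. But fading exposure could spare those rehearsed actions while still damping spontaneous movement. I'll track recovery twice, once from task scores and once from each beam's counts divided by session minutes, comparing both with vehicle. If movement remains low, I won't call the effect over. I have no firm evidence that activity recovers later in these rats, so I'll plot both time courses and wait for whichever returns last.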